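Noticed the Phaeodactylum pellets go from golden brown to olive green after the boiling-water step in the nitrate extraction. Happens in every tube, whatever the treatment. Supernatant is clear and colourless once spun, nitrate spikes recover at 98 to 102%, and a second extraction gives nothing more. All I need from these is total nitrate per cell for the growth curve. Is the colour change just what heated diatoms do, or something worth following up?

That's just what heated diatoms do. Fucoxanthin looks brown while bound to its light-harvesting proteins, and when heat denatures them its absorption shifts and the green chlorophyll shows through. Brown seaweed does the same when blanched.

Your spike recoveries show that the assay is working in the extract, and the empty second extraction shows that the first is complete. Carry on with the growth curve.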